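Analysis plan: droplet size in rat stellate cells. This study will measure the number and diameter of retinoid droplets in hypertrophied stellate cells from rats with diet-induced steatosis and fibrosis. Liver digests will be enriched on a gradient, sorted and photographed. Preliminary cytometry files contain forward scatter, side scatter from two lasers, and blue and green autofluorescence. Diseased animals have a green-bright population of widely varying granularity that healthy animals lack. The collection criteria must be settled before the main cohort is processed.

The collection gate will have an upper side-scatter limit, subject to a pilot check. Although droplets scatter light, the most granular green stellate cells from fatty, fibrotic mouse liver mostly emerge opaque and without discrete droplets. They remain fluorescent, so reanalysis for purity would miss them. This behavior is untested in rats and will be checked as follows.

After excluding debris and doublets, we will display linear side scatter against logarithmic green fluorescence, since logarithmic scatter compresses the bands. Scatter will come from the 561 nm laser to avoid any contribution from fluorescence excited at 488 nm. The green threshold will lie above healthy-liver cells and the dim population.

We will test-sort medium and high scatter bands and classify 100–200 cells from each by phase contrast and fluorescence. Only cells with fluorescence confined to distinct droplets will count as intact. If opaque cells dominate at high scatter, we will cap the gate where that begins and collect the medium band. We will provisionally assume that half are intact, and measure only visibly intact cells on the day of sorting.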